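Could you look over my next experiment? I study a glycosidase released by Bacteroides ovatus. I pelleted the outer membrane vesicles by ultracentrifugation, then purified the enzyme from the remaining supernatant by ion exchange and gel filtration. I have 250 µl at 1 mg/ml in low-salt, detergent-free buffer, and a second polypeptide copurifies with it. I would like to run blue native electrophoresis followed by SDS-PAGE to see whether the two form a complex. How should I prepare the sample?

Mix the protein with cold native sample buffer and load it directly, after a brief spin to remove any aggregates.

Extra preparation becomes useful when vesicles themselves are dissolved in detergent. Those extracts can smear despite clarification, possibly because they carry so much membrane lipid, and can benefit from dilution in 0.5% dodecyl maltoside and reconcentration on a 100 kDa ultrafilter. Your enzyme was purified from the soluble material after the vesicles were removed, so it has no load of dissolved membrane. That wash would only cost you time and protein.

Run a few micrograms per lane on a gradient gel beside native standards, with Coomassie G-250 in the cathode buffer as usual. Cut out one lane, equilibrate it in SDS sample buffer with reducing agent and lay it across the denaturing gel.

If the two polypeptides form spots one above the other, they migrated together, which supports a complex. Spots at different native positions suggest that they are separate under these conditions. Treat the native mass as an estimate and compare it with your gel filtration profile.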